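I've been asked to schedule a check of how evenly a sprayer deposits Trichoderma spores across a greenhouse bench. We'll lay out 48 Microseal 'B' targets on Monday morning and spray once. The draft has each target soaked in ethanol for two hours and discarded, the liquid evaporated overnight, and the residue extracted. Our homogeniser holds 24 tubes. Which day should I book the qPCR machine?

Most of the waiting comes from getting the sample off its support. That is also the stretch I can't redo, because once a support is thrown away, anything left on it is gone, and later losses look just the same as a light deposit. A timetable built around such a step is only as good as its recovery.

Here that recovery could be nil. Spores on this film can give no amplification after an ethanol or acetone soak and dry-down, and the cause remains open. I could reach Wednesday with 48 flat traces, no targets left, and a sprayer wrongly under suspicion.

So I'll schedule direct bead-beating of the film. Its adhesive stays in one piece, and yields should be close to those of pipetted spores. Each 3 × 1 cm cutting goes loosely folded into a PowerSoil Pro tube with 800 µL of lysis buffer, for two sets of three 45-second runs at 4.5 m/s, iced after each set. The week before, I'll compare our formulation dried on film with equal aliquots without film. If the ratio is near one, I'll extract two batches on Monday afternoon and book the qPCR for Tuesday.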